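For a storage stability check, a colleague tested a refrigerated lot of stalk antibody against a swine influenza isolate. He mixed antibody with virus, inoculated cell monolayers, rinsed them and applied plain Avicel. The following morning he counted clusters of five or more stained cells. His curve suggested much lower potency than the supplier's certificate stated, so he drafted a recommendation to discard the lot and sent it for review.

Repeat the assay with antibody at full concentration in the overlay before discarding anything. Clusters require spread as well as entry, and a stalk antibody may act largely on spread. Rinsing it away can make intact material appear severalfold weaker or worse. Whether that applies to this antibody and swine isolate is untested, so run continuous exposure beside the rinsed version in triplicate. A washout EC50 far above the continuous one shows that timing matters. Judge the lot against its certificate only after matching the supplier's antibody timing and focus definition.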